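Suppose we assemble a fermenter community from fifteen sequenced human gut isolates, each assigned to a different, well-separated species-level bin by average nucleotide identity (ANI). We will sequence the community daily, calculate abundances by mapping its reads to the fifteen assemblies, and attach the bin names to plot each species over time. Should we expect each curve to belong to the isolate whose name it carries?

Yes, as follows from where the names enter. Joining gut isolates to marker-based profiles involves two classifiers, and the profiler can consistently report one ANI bin under another's name. That arrangement calls for checking with simulated reads.

Here, reads map to assembly i, those reads determine abundance i, and assembly i already carries ANI label i. Abundance and name therefore belong to the same genome, with no second classifier to disagree. Plot the curves under their ANI labels as planned.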